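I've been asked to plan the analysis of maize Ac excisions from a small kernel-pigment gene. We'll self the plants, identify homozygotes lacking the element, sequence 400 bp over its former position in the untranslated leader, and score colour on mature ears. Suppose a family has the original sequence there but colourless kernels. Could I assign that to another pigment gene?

I'd be clearing several kilobases on the strength of a few hundred bases around a healed break. If healing can leave mistakes farther away, which seems probable, they would be invisible to me. A frameshift in a downstream exon would give exactly this family, and I'd credit it to the wrong locus.

I don't know that Ac does this. But sparse evidence from Drosophila shows that a P-element excision with no remnant can have a few bases inserted or deleted 1–2 kb off, which is enough to make me look.

I'll save tissue from the Ac parent and background inbred, then sequence overlapping amplicons from both and from the colourless family. They must span the promoter, the whole gene and at least 2 kb each side, normal-looking bands included. Any family-specific change gets a second PCR. Meanwhile, I'll enter the cause as undetermined.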